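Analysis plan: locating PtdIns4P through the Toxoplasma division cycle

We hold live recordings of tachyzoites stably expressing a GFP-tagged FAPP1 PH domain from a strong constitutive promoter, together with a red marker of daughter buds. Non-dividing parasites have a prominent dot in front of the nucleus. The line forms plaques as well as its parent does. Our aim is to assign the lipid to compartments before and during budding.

First, compare dense granule cargo in this line with cargo in its probe-free parent. Plentiful FAPP1 can gather that cargo into a clump of small vesicles and then light it up, so naming the dot by position risks calling an induced structure the Golgi. Plaque assays do not reveal this.

Stain GRA3 in both lines and in a non-binding probe control. With the GFP channel hidden, classify granules as dispersed, clustered or absent. Count three replicates of at least 50 vacuoles for each line. Excess clustering with the functional probe disqualifies the existing recordings as a native map.

Next, build a gentler reporter from a single copy of the weak binder GOLPH3. Attach an auxin degron and select clones while the probe is suppressed. After washout, group cells by total fluorescence and retain only the range in which GRA3 looks parental. Check through the end of the recording period, since clusters take several hours to develop.

Assign compartments by co-labelling for TgSORTLR and GRA3 and calculating Pearson coefficients. Expect a stack beside the nucleus and small apical puncta in undisturbed cells. An induced dot follows GRA3 closely and TgSORTLR poorly. Keep FAPP1 imaging live, with fluorescently tagged markers, because fixation disperses this probe.

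Analyse each budding stage separately, and check cargo at every stage. P4M is known to shift to the Golgi at the onset of division while the clump persists, so Golgi labelling alone should not clear any probe.

To confirm an artefact, look for undersized vesicles by super-resolution microscopy and quantify GRA3 export under constant settings. Subtract mean parasite nuclear intensity from mean vacuole membrane intensity and multiply by membrane area. Divide this by the product of background-subtracted mean whole-vacuole intensity and whole-vacuole area. Expect affected cells to lose about half their export.

Finally, list the pools seen with normal cargo, without ranking their sizes. Do not present the clump as a normal maturation stage, because that remains unproven.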